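Dear student,

Carbon granules soaked in sucrose grow a meagre biofilm in a flask of groundwater, because the minerals run out. Put them in a flowing column and they outdo granules soaked in complete broth, probably because nitrogen and phosphorus keep arriving.

Fly larvae offer a stranger example. They flee yeast laced with Erwinia on nutrient agar but stay put on agarose, where the bacteria probably lack the nourishment to make repellent. Each time, poor provisioning passes for a lack of activity.

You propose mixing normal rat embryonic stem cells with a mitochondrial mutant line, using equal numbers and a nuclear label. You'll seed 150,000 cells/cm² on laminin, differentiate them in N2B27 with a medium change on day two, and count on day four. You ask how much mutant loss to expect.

So many cells on so few feeds resemble that flask, and killing, like the larvae's flight, may need a well-fed culture. I suspect you'll see little loss, even if the mutants are vulnerable.

My grounds come from differentiating mouse cells, where crowding can protect losers. Their elimination needs proline to silence a survival stress response, and dense wells probably deplete it. Even mouse results vary between laboratories, so you must test this in rat.

Add cultures at 10,000, 20,000 and 40,000 cells/cm², with density-matched monocultures, and replace their medium daily at 0.2 mM proline. Avoid a large supplement, which kills healthy mouse cells. Measure proline in spent medium from your dense wells, too. If depletion is responsible, it should be low, and restoring the normal level should bring elimination back.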